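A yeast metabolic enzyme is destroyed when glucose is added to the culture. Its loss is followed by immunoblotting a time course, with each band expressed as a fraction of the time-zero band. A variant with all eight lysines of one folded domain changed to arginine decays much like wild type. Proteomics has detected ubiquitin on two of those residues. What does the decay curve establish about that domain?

Assuming first-order loss, band intensity is A(t) = A₀exp(−kt). For wild type, k = s + b, where s depends on the controlling lysine and b is background turnover. Replacing that lysine ideally leaves b. Replacing seven more may add another loss rate, d, giving b + d. When d approximates s, the curve looks normal, so it cannot exclude the domain.

Therefore, mutate the two ubiquitinated lysines separately and together. Also compare A₀ at equal loading, since normalization conceals low starting abundance. Normal A₀ does not exclude cancellation. This mechanism is plausible but unproven, and a stabilizing single would reveal masking.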